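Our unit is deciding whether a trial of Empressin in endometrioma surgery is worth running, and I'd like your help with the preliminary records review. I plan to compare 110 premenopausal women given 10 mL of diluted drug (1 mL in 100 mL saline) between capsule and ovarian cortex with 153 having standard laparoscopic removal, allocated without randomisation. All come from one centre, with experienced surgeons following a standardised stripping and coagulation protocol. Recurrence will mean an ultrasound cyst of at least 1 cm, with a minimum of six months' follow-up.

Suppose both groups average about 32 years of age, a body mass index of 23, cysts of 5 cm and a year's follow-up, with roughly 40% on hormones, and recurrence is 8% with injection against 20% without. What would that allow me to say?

Let's turn this into counts: about 9 of 110 against 31 of 153. That gives a risk ratio near 0.4, with a rough 95% interval of 0.2 to 0.8.

Could patient differences explain it? Age, body mass index, cyst size, hormones and follow-up are similar, leaving little room. Even if hormones halved recurrence, a ten-point imbalance in use would shift it by only about one point, against our twelve. An unmeasured factor that tripled risk would need to affect roughly 75% of controls and none of the injected women. Selection could contribute, but is unlikely to explain everything.

What does the injection deliver? At 20 units per mL of stock, we give about two units of vasopressin, with a half-life of roughly 10 to 20 minutes. That suits the stripping period, and any lasting benefit would come through cleaner excision. The 10 mL of fluid also opens the tissue plane, so we cannot separate drug from hydrodissection.

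We can say that injection was associated with about twelve percentage points less ultrasound recurrence at around a year, which justifies a randomised trial. We should include a saline-injection comparator and allow roughly 130 women per arm for 20% versus 8% at 80% power, or more if saline provides part of the benefit.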